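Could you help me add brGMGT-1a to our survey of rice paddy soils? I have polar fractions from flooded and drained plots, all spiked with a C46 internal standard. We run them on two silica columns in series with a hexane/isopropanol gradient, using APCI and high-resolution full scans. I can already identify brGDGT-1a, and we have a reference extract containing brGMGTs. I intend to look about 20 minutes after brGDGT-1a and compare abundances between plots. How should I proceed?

Your proposed window is the right place to start. Retention becomes misleading when this analysis moves to reversed-phase C18, where brGMGT-1a tends to follow within a minute of brGDGT-1a even though bridged isoprenoids elute ahead of their counterparts. Silica with hexane/isopropanol is normal phase, so the usual long delay applies and you can go ahead.

1. Inject the reference extract under your sample conditions. Locate brGDGT-1a at m/z 1022.010, and make sure that the gradient and acquisition continue well beyond the region you plan to search.

2. Plot m/z 1019.994 with a tolerance near 3 ppm, provided your calibration supports it. Find the late peaks roughly 20 minutes after brGDGT-1a and record their actual positions, since the delay depends on the gradient.

3. Apply those positions to the paddy samples, using brGDGT-1a to track drift. Leave enough room for several isomers. The much earlier signal in the same trace, nearer brGDGT-1a, is likely to be brGDGT-1b, which shares the formula.

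4. Obtain MS/MS spectra of the candidates in the reference and in soils from both treatments. Unbridged compounds readily lose a complete alkyl chain, and that loss should be suppressed in your late peaks.

5. Integrate the protonated molecule for each confirmed isomer, using consistent boundaries. Keep the individual areas as well as their sum, and check an extraction blank over the same interval.

6. Divide each area by the internal standard area, account for the amount of standard added, and express the result per gram of dry soil.

7. Compare flooded and drained plots using those normalised values. Without response factors, report them as relative abundances between samples, because they do not give absolute concentrations or true ratios between different lipids.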